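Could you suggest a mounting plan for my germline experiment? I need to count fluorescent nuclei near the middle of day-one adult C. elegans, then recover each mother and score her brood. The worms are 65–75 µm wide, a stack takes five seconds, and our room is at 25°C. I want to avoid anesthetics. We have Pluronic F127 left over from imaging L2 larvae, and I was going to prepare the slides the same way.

Your adults will need to be flattened to slightly less than half their diameter. In gel alone, expect them to travel around 120 µm during a stack. A gentle squeeze with 40 µm spacers still leaves about 24 µm, enough to count a nucleus twice. With 30 µm spacers, friction against the glass combines with the gel's resistance to bring movement down to 1–2 µm.

1. Choose uniform 30 µm polystyrene beads. Compression is 1 − (bead diameter / uncompressed worm diameter), so yours will be 0.54–0.60, within the target of 0.5–0.6. Avoid 15 µm beads, which burst adults.
2. Dissolve F127 at 30% w/v in cold water, add the beads, and store it at 4°C. The same gap with buffer alone allows roughly ten microns of movement.
3. Pick about ten worms into 10 µL of buffer on a slide.
4. Put cold suspension around the drop and on a coverslip. It gels near 12°C, so finish mounting within two minutes.
5. Lower the coverslip gel side down. Press evenly, displacing the buffer, until it rests on a single layer of beads. This step matters most.
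6. Let the gel set at room temperature.
7. On a practice slide, follow a mid-body landmark in several worms every five seconds, because this mount has had mixed results in other labs. Shifts of tens of microns suggest too wide a gap.
8. Collect your stacks within ten minutes. Nuclei may move a few microns internally and need registration. The front 50 µm of the head will keep swinging.
9. Lift the coverslip, dissolve the gel in buffer, and pipette the worms onto a plate.

Such brief sessions are well tolerated, and fertility is unlikely to suffer much, but the evidence on broods is thin. Score unmounted siblings alongside your imaged mothers.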